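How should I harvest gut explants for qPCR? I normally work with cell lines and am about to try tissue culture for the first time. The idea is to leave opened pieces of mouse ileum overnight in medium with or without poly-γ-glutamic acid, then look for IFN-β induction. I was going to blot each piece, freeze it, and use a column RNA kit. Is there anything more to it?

Yes, keep the liquid. Villi can come off during culture, and after a night with this agonist they are where IFN-β mRNA goes up. The piece you planned to freeze shows no clear increase, most likely having lost its responding cells along with the villi. You could do a flawless extraction and get a false negative.

Here is the whole workflow.

1. Cut the distal ileum into 1-cm lengths and note which have a Peyer's patch. Give every treated length a control of the same type from the same mouse. You get a villus response with either type, but it's bigger with a patch.

2. Next day, at 18 hours, move the medium to a tube. Gently rinse the tissue and well with cold PBS and put the rinses in there too. This is the step that matters most.

3. Spin that tube. Five minutes at 500 × g and 4 °C might do it. Use a microscope to see that the villi have ended up at the bottom.

4. Get lysis buffer onto the pellet right away. Homogenize the leftover tissue as its own sample and give each prep its own column.

5. See whether treated and control pellets differ in RNA yield or integrity. Treatment could change how much comes off or how well it survives.

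6. Run the qPCR. Subtract reference Cq from IFN-β Cq to get ΔCq, then take 2^−(treated ΔCq − control ΔCq). Do that separately for pellets and tissue, and for pieces with and without patches.

Don't be tempted just to punch out the patches because they stain well for TLR4. They show no clear response to this treatment overnight. Do keep the tissue sample, though, because the pattern depends on the stimulus: early in murine norovirus infection, patches outdo villi.

If you later want a tissue-only harvest for another assay, compare the fractions at roughly 4 hours and your normal endpoint, and simplify only where tissue performs as well. For this run, do two preps per well.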